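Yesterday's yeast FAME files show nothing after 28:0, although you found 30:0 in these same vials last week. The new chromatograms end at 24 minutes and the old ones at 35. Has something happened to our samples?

Your samples are probably fine. The new runs are eleven minutes shorter, so they most likely ended before 30:0 came off the column, perhaps because a different or edited method was loaded. I'd check in this order:

1. Find the 30:0 retention time in last week's file. If it is later than 24 minutes and 28:0 has the same retention time in both sets, you have your explanation. If 28:0 has moved, the oven program, flow or column has changed too.
2. Compare the methods saved with the two sets of files, especially the final temperature, final hold and detector acquisition time. Recording can stop while the oven carries on, so both need to cover the full 35 minutes.
3. Restore the old method and run one or two hexane blanks. If the oven stopped early, heavy compounds may still be on the column and emerge as broad ghost peaks.
4. Reinject one vial that had a clear 30:0 peak, along with a 30:0 methyl ester standard if you have one. If the ratio of 30:0 to 28:0 matches last week's, rerun the rest.

Look at the liquid levels before reinjecting, because solvent evaporates through pierced septa. Top up any low or dry vials with the original solvent, recap, warm gently and vortex. Saturated FAMEs are very stable, but the longest can come out of solution in the cold.

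If 30:0 is still missing on the full method, the standard tells you where to look. A weak or absent standard peak points to poor transfer of heavy compounds, so check the inlet temperature, replace the liner and check for leaks. A normal one points to the vial, so redissolve it thoroughly or prepare fresh FAMEs from a spare pellet.

For yesterday's files, record 30:0 and anything longer as not measured rather than zero, and don't use them for percentage composition. Saving the long method under its own name should prevent a repeat.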